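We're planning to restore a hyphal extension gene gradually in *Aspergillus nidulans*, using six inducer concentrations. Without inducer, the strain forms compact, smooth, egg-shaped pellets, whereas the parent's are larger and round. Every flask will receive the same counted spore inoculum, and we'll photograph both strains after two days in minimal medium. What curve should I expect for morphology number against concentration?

Inoculum density is most people's first concern with pellets, but yours is matched across flasks.

What makes prediction difficult is that your vertical axis folds two responses together. Such a measure can stay nearly still during a large change, if the remainder either fails to follow or goes the other way. Bacterial geneticists encounter the milder version when two strains differ only under weak gene knockdown, and averaging over all strengths makes them look alike.

For near-elliptical pellets, your score is solidity divided by aspect ratio, all raised to the power 1.5. Reducing aspect ratio from 1.30 to 1.10 earns nothing if solidity slips from 0.91 to 0.77. You might then decide, wrongly, that the gene does little for shape.

So don't count on a rising curve. In *A. niger*, it can remain flat during rescue, because normal surface hyphae return unevenly and the roughness offsets the rounding. I can only suspect this in your species. To settle it, plot solidity and aspect ratio separately, and see whether they decline together. If so, inspect the pellet rims, since healthy outgrowth, damage and poor segmentation can all lower solidity. Judge each concentration by how nearly diameter, aspect ratio and pelleted percentage match the equally dosed parent, and give solidity a vote only if the pictures justify it.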